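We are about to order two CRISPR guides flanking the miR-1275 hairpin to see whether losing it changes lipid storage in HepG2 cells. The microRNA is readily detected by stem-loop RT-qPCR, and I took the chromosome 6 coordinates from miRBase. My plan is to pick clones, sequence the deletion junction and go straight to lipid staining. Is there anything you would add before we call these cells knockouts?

Add a measurement of the mature RNA in every clone. Junction sequencing confirms the edit, but miR-1275 also matches transcribed ribosomal DNA, which older assemblies largely omit. Your guides will leave those hundreds of copies intact.

1. Query a telomere-to-telomere assembly with the mature sequence alone, since hairpin flanks can hide other matches.
2. Realign any available HepG2 nascent RNA reads, keeping multimappers and ribosomal reads. Distinguish candidates by reads extending past the shared sequence. Activity at a repeat does not show that it supplies mature microRNA.
3. Make the deletion and confirm it on every allele.
4. Compare mature miR-1275 in clones and parental cells, using a synthetic RNA pool without the target as your blank. The normalised, background-corrected ratio of clone to parent estimates the share from other sources.

Labs disagree about this RNA's origin, and your deletion may well remove the signal entirely, so let your own cells decide. If the signal falls to background, start staining. If much remains, an unchanged lipid phenotype would not show that the microRNA is dispensable.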